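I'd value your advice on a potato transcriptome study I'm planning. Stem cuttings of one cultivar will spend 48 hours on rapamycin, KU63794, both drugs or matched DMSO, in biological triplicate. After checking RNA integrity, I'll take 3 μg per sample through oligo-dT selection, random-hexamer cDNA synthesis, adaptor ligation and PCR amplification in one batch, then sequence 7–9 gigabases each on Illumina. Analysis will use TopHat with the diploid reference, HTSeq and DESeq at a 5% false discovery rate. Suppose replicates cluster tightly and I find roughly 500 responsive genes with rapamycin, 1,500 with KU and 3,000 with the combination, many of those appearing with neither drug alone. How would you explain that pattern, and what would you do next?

The natural explanation is progressively deeper TOR inhibition. Rapamycin acts through FKBP12 and inhibits plant TOR only partly, while KU63794 blocks the kinase's ATP site. Together they suppress it more fully, pushing additional genes past the significance threshold.

Could library preparation or mapping create that pattern? Priming, PCR and alignment to a diploid reference do favour some transcripts, but each gene is compared with itself in one cultivar and one batch, so those biases largely cancel. Producing thousands of reproducible changes would require them to track treatment, and nothing in your design makes that likely.

Next, fit a rapamycin-by-KU interaction model, since genes significant only in the combination may reflect two small additive effects. Check whether they move in the same direction with each drug alone. Then run pathway enrichment, expecting lower ribosome biogenesis and growth programmes and higher autophagy and catabolism, and confirm representative genes by RT-qPCR in fresh cuttings.

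I would read the pattern as a real expression response, with the combination inhibiting TOR most strongly.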